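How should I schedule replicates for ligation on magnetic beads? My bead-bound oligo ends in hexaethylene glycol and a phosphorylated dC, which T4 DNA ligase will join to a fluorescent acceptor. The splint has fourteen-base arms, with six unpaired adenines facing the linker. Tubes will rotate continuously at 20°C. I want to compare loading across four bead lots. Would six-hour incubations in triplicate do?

Best answer: People will warn you about beads settling, but rotation takes care of that. Before booking time, look at the gap your linker has to cross. A floppy connection helps only if whatever lies opposite is short enough, or pliable enough, to let the ends touch.

Your adenines probably stack into a rod of about 29 Å, against a typical linker span of 19 Å. In solution that arrangement ligates only a percent or so in six hours, and running overnight still leaves about nine-tenths unreacted. I would suspect the same on beads. Your triplicates would then measure a trace of slow reaction, and you could mistake good lots for poorly loaded ones.

Fix the splint first. Two unpaired bases match this linker, so order two thymidines. If you must keep six positions, make them thymidines, which probably loop out and give some fortyfold more product than adenines in solution. Use roughly stoichiometric ligase and no more than 33 µM ATP. Since beads may change the rate, sample one lot at 2, 6 and 20 hours with the two-thymidine splint, and schedule your triplicates for a time when the signal has levelled off.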